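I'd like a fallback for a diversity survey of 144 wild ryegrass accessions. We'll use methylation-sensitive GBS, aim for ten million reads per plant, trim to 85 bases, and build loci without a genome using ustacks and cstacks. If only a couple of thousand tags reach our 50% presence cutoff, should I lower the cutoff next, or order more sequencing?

Both options take the presence count at face value, yet it measures two things: whether a sequence was in the samples, and whether the software carried it through when combining them. When such a step fails silently, common things look rare.

In diverse plant panels, cstacks can do this to most shared tags, and in deep libraries extra reads can reduce its yield. One unproven explanation is that errors accumulate until good loci resemble repeats. You might therefore settle for a gappy matrix while well-covered markers sit unused in your files.

Redo the merge first. Extract the consensus sequences from each ustacks output, name each uniquely with its accession, and write them all to one FASTQ with a fixed high quality score. Feed that to ustacks with `-m 1`, because a single record now stands for an entire locus. For variable ryegrass, start with `-M 2 -N 4`. Keep clusters containing at least 72 different accessions, and check that almost all the shared cstacks tags reappear.

Next, search the retained tags against themselves with blastn, keeping one from every group that is at least 98% identical. Without this, two alleles can each attract their own reads, and the SNP between them disappears. Only then align with Bowtie 2 and call with GATK.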